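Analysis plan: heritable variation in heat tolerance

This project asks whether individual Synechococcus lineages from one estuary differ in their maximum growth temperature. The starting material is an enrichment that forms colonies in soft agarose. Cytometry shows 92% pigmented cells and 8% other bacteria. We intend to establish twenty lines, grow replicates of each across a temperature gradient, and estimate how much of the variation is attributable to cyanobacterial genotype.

A line picked from soft agarose consists of its founder's descendants plus any bacteria that reached the colony, probably by swimming. Those passengers can alter stress tolerance, so apparent genotype effects may reflect different companions. Diluting in liquid instead tends to recover few lines, because solitary cells often need heterotrophs.

We will therefore found lines on 0.2 µm membranes resting on 0.3% agarose medium seeded with 100,000 live helper bacteria per mL. Dissolved compounds cross the membrane, but helpers stay below. Each freshly placed membrane will receive twelve 10 µL spots at 125 cyanobacteria per mL. Crucially, plates will remain open in a laminar flow hood until every spot is dry, usually 30–60 minutes, since lingering liquid lets contaminants spread.

After four to six weeks of sealed, illuminated incubation, full recovery predicts about fifteen colonies per membrane and three or four empty spots. Far fewer colonies would leave single-cell origin doubtful and could mean a biased sample of lineages.

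We will pick at least forty colonies, allowing for up to about half to fail broth or DNA-stain screening. Variance in temperature limits will be estimated from lines that remain clean after expansion.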